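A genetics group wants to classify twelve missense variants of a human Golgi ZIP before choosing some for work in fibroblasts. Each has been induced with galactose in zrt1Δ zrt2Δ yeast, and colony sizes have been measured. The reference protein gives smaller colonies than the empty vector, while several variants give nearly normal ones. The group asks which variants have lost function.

The classification depends on why the reference protein slows growth. As a rough model, write its growth as G = V − B − D − C. Here V is vector growth, B is expression burden, D is the cost of Golgi zinc depletion, and C is the cost of cytosolic excess. It is tempting to set C to zero in an uptake mutant, but limited evidence suggests that it can dominate.

One measurement cannot separate these terms. Adding zinc may raise C, but may also impose an unrelated stress. The cell-permeable chelator TPEN should reduce C without reducing B or D, or raising V. A rise in G itself therefore implicates C. A smaller V − G is insufficient, because V may have fallen.

So plate the reference, variants and vector on galactose with and without 20 µM TPEN, using less if the vector suffers. If the reference improves, its defect is consistent with transport, and the healthy variants become the loss-of-function candidates, provided they are expressed. Otherwise, postpone classification. Check with zinc add-back, since TPEN binds other metals.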